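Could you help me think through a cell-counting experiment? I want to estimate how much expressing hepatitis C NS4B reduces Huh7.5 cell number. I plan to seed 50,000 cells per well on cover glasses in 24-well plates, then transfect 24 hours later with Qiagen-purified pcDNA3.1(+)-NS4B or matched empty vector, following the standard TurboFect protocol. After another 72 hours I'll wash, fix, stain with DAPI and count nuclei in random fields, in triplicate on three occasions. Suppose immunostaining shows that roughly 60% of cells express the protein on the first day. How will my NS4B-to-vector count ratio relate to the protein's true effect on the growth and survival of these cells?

TurboFect and plasmid DNA can cost you some cells, so it is reasonable to wonder about the baseline. However, both sets of wells receive the same reagent and the same amount of similarly purified DNA, so that loss largely divides out of the ratio. It would distort the comparison only if it were severe enough to leave few healthy cells or to change their response to NS4B substantially. Neither is likely with a standard protocol in Huh7.5 cells, and empty vector is the right control.

What sets the scale is your 60% expression. The other 40% of cells keep growing and are counted too. If expressing cells end up at a fraction r of the number they would otherwise reach, and the rest grow normally, your ratio will be roughly 0.4 + 0.6r. A true halving would therefore read as about 0.7, and even complete loss of the expressing cells would read as about 0.4. Treat this conversion as approximate, since expression varies between cells and fades as they divide. The count also combines slower division with death and detachment.

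A reproducible ratio below one will therefore reflect a real effect of NS4B on net growth and survival. The percentage drop will understate the effect in expressing cells, coming to roughly 60% of its true size.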